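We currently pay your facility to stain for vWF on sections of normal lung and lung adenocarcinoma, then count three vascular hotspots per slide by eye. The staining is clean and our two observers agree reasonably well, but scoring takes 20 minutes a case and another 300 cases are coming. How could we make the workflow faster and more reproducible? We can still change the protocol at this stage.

I would scan the slides, automate hotspot selection and counting in QuPath, which is free, and reconsider vWF before staining the rest. Even clean vWF staining misses many alveolar capillaries and some small tumor vessels, which can bias your comparison.

Pilot CD31 and CD34 against vWF on about 20 cases. CD34 is my first choice for its strong capillary signal, though it also labels some fibroblasts. CD31 is better if stromal staining interferes, but you will need to exclude alveolar macrophages. ERG gives easily segmented nuclei if endothelial cell counts would answer your question.

Scan at 20x with fixed settings, outline tumor and normal tissue, and exclude necrosis, folds and large vessels. Train a pixel classifier across several staining batches, giving carbon pigment its own class. Then use a density map to select three nonoverlapping hotspots matching your current field area. Export whole-region vessel area fraction too, since it is less sensitive to field selection and merged capillaries. Normalize to tissue area excluding airspaces so inflation does not drive the result.

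Check agreement with both observers on 30 separate cases using intraclass correlation and Bland-Altman plots, then lock the settings and batch process. Expect a few minutes per case for outlining and review. If scanning is unavailable, a 25-point Chalkley graticule speeds up manual scoring.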